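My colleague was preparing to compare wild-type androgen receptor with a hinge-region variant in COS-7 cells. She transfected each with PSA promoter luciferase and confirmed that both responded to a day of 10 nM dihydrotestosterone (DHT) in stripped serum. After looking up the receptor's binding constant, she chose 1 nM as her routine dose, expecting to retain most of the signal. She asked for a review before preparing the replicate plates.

Measure this promoter's dose response before choosing the routine dose. A binding constant cannot tell you how much hormone transcription needs. In COS-7 cells, expect only 1- to 2-fold PSA induction at 1 nM despite a strong 10 nM response, so both receptors could look inactive.

She should run vehicle and 0.1 to 100 nM, including 1, 2, 3, 5 and 10 nM, beside a tandem response element reporter. If only the tandem construct responds at 1 nM, she should use it there. Findings vary between labs, which makes her own check essential.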